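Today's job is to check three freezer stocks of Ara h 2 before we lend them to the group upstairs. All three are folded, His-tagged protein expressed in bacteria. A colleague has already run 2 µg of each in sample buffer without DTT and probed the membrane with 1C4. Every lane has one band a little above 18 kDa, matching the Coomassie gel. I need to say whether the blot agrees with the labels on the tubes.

Bands like these appear when the antibody can still bind its epitope after electrophoresis and transfer. With 1C4, that can fail for natural Ara h 2 from roasted peanuts when reductant is left out. My stocks are all folded recombinant protein, however, which it detects with or without reduction, so I can read the membrane as usual. Each band has a sensible size for the tagged protein and lines up with the stained material. I will record that the blot supports all three labels and send the tubes upstairs without repeating it.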